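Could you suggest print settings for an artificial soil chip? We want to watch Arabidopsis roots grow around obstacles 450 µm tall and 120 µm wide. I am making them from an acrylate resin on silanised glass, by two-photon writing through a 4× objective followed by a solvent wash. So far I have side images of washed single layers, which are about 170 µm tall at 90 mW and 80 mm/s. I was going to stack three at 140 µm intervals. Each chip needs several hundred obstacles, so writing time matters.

Let washed stacks decide the interval. Your three layers add up to 450 µm on paper, but they may come out squat, twisted or absent. The likely reason is that each long voxel crosslinks well only in its middle, leaving weak joints where the ends overlap. An interval based on one layer can be about five times too large, so yours may lie nearer 30 µm.

1. Map the powers and speeds at which single layers remain after washing. Being visible after writing is not enough, and faster scans generally need more power.
2. Within that range, write replicate blocks of 120 × 120 × 450 µm, varying interval against power at several speeds. Use the silanisation and line spacing intended for the chips.
3. Cover 10–140 µm in 10 µm increments. Keep the smallest value, because the search should reach below a tenth of your original estimate.
4. Wash the blocks exactly as you will the chips, and image them from the side, for example by two-photon fluorescence. Note survival and shape, then plot measured height divided by 450 µm against interval.
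5. Where blocks are low, misshapen or lost although single layers survive, narrow the interval first. Turning up the laser can make a faulty block taller without making it sound, and a slower scan is no dependable cure either. Where blocks are whole but too tall, suspect overcuring, which very tight intervals encourage.
6. Adopt the largest interval that repeatedly gives whole blocks with a height ratio near one. Then cut writing time by increasing speed, confirming that blocks still survive.
7. Print one complete chip and compare images from before and after the wash before adding seedlings.

The fivefold figure comes from one different resin with one objective, and the weak-joint explanation is inferred. Use it only to place your sweep, and recalibrate whenever the resin, developer or optics change.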